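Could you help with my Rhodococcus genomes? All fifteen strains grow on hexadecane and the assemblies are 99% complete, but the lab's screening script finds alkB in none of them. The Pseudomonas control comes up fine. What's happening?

The script is probably missing genes that are there. Rhodococcus usually carries several alkB homologues, but they are distant enough from the Pseudomonas gene to fail a nucleotide search or a strict identity cutoff. Your control only shows that the script finds the Pseudomonas version.

The quickest test is to run it on a known positive, such as Rhodococcus jostii RHA1. If that fails too, look at the first two causes below. If it passes, start with the third.

1. The query or cutoff is too narrow. Run tblastn against your assemblies with Rhodococcus AlkB1 and AlkB2 proteins, starting at an E-value of 1e-10, 40% identity and 70% query coverage. Keep all distinct hits, since multiple copies are normal.

2. The script matches primers or gene names. Pseudomonas primers can miss these GC-rich genes, and annotations may say only "alkane 1-monooxygenase" or "fatty acid desaturase". The same protein search avoids both problems.

3. Your files aren't being read properly. Check paths, extensions and whether the script expects proteins or contigs.

Confirm candidates by their conserved histidine motifs, which help separate them from related desaturases. Neighbouring rubredoxin genes are good support, though not every copy has them.

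If a strain is still negative, search its proteins with HMMER and Pfam PF00487, then look for other alkane hydroxylases such as CYP153, AlmA and LadA.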